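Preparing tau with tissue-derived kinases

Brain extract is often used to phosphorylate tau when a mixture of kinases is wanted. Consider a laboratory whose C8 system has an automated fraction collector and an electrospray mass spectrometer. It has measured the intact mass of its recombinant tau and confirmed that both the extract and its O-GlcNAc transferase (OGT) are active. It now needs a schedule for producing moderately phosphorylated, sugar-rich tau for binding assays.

All sugar enrichment must be finished before tau meets the extract. As few as four or five phosphates prevent detectable enrichment on C8, probably because overlapping phosphoforms conceal the sugar's retention shift. A different detector cannot restore that separation. Starting with the kinases offers little compensation, since even heavy phosphorylation raises glycosylation by only about 40%.

Unmodified tau is therefore treated with OGT and UDP-GlcNAc for three days, cleared by heating and centrifugation, and collected in narrow C8 fractions. The deconvoluted mass gain, averaged over species and divided by 203 Da, estimates each fraction's sugar count. Rich fractions are retained, while poor ones are freed of acid, glycosylated again and refractionated.

The combined, desalted pool is then incubated with extract and Mg-ATP. Because extracts contain O-GlcNAcase, 10 µM PUGNAc is included to protect the sugar. All the tau is kept after cleanup.

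Overall phosphorylation is largely preserved, although sites near a sugar may be less occupied, and GSK3β may be blocked where sugar covers a residue it needs. Site-level comparison with an unglycosylated control reveals such effects.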